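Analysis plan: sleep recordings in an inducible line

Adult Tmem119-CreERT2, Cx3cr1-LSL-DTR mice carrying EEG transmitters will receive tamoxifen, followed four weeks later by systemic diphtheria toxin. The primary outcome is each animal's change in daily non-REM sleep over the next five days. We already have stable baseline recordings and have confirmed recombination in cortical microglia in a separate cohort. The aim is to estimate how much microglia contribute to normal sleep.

Attribution to microglia will depend on a tissue pilot. Adult induction does not ensure brain specificity, because lung interstitial macrophages keep expressing Tmem119 and Cx3cr1. With constitutive Cre, they are lost at around one tenth of the dose needed to reduce microglia, even while blood monocytes and splenic macrophages look normal. The gap is unestablished for our inducible line, so we will measure it.

Organs will be chosen from whole-body expression of both genes, with lung always included. After the same tamoxifen schedule, pilot mice will receive 0, 50, 150 or 500 ng of toxin once. Receptor-negative littermates will also receive toxin. We will sample brain and periphery together on days 1, 3, 5 and 7, since lung recovery can erase the evidence within a week. Absolute counts of CD64-positive interstitial macrophages will exclude CD11c-high alveolar cells.

Unless a microglia-only dose emerges, we will also record mice at a dose confirmed to remove lung cells and preserve microglia throughout. A sleep change there would weaken an exclusively microglial explanation. Unchanged sleep would still leave other high-dose effects possible.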